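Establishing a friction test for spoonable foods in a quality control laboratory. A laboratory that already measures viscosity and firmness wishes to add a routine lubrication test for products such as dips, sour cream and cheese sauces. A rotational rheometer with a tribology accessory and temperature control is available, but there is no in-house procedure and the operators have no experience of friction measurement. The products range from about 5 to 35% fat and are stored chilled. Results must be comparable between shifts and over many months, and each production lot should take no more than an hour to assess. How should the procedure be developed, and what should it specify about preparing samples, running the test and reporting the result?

Develop a fixed-speed comparison against a reference, with separate limits for each product.

1. Run initial sweeps from 0.1 to 100 mm/s on good and deliberately faulty lots, then choose two or three speeds that separate them on the first sweep. Sliding may break the emulsion and lower friction, masking differences, so check each product with three consecutive sweeps.
2. Fix the contact, starting with glass on silicone at 1 N and 25 °C, warmer for sauces served hot.
3. Standardise product age, stirring, sample mass, particle removal and five minutes of equilibration in the cell.
4. Run three fresh loadings of about 15 minutes each, including cleaning, with speeds ascending. Do any run-in before loading the sample.
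5. Check a reference oil every shift, replace elastomers on schedule and overlap new batches with old.
6. Report mean first-pass friction coefficient, standard deviation, conditions, operator and elastomer batch. Keep later passes separate.

Confirm agreement between operators, then set limits from at least 20 acceptable lots.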